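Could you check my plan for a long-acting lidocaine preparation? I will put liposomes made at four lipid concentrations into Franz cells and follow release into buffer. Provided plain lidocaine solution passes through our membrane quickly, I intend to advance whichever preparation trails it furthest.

That gap cannot qualify your membrane, which may itself widen it. Nylon and PTFE pass dissolved quercetin about equally fast, yet nylon slows one lipid-rich quercetin formulation roughly threefold and changes the ranking. Whether lidocaine is affected needs checking.

Run all four preparations, especially the richest, and the solution in replicate on two fully wetted materials of equal pore size. Compare rate, lag and retained drug. If they differ beyond scatter, take the low-retention, shorter-lag membrane, provided no lipid crosses. If they agree with little retention, keep yours. If neither qualifies, try another material.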